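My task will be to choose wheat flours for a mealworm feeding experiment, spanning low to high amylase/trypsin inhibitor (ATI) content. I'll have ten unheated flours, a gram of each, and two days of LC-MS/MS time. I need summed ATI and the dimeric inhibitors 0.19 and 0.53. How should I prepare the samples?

Any preparation keeps one portion and abandons another. If my target behaves unlike the majority, overall yield can conceal its departure. Cultured mouse intestine gives plenty of RNA even when its responding villi have fallen into the discarded medium.

Gluten could give me the same false comfort. Hot propanol/Tris/DTT with acetone precipitation collects nearly all flour protein, yet can recover less ATI than bicarbonate, notably both dimers and WASI, possibly through poorer solubilisation. I could label a dimer-rich diet as low in inhibitors.

I'll therefore extract 50 mg twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, allowing 30 minutes each at room temperature, and dry the pooled supernatants for digestion. The advantage isn't consistent across labs, so I'll compare individual ATIs from replicate preparations of two flours by both routes before choosing diets.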